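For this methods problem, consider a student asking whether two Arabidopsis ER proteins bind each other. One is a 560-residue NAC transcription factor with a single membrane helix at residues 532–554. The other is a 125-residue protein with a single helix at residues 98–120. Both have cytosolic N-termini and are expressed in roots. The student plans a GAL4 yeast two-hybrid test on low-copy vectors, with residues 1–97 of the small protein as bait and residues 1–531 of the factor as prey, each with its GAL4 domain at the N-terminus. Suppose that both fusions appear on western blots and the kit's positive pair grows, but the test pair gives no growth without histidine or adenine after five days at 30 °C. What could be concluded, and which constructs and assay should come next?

A negative result is informative only if the tested fragments could have shown the interaction. The positive pair establishes that the reporters and media work, and the blots exclude absent protein. The factor's own activation domain is harmless in the prey, and autoactivation would cause growth rather than prevent it. Five days is ordinarily long enough, although weak binding, misfolding or poor nuclear entry could still be missed.

Removing the anchors was sensible for a nuclear assay, but what was removed matters. The bait lacks 125 − 97 = 28 residues and the prey lacks 560 − 531 = 29. Each deletion includes an entire 23-residue helix, and both helices normally sit in the same membrane. They could bind each other directly, or hold weakly interacting cytosolic domains together. Neither possibility has been tested, and stronger expression or swapping the GAL4 domains would not restore a missing contact surface.

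The next assay should therefore retain the membrane, and topology determines where its tags belong. The luminal tails are only 125 − 120 = 5 and 560 − 554 = 6 residues long. They offer little binding surface, and C-terminal tags would either face the lumen, away from a cytosolic reporter system, or disturb tail-anchor insertion. Both tags must go on the N-termini.

Orientation also matters. A membrane-bound NAC factor might be cleaved from its anchor, and as bait it could then carry the attached reporter activator into the nucleus without any partner. The small protein is the safer bait.

The result shows only that the two soluble fragments do not detectably interact in this assay. The next step should be a split-ubiquitin membrane yeast two-hybrid test with both proteins at full length, using LexA-VP16-Cub on the N-terminus of the small protein and NubG on the N-terminus of the factor. Two controls are needed: a wild-type Nub version of the prey to show that the tags can meet, and an unrelated NubG-tagged, tail-anchored ER protein to reveal signal from membrane crowding. This is very likely the more informative test, and binding through the helices is plausible, but whether the proteins bind remains open.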